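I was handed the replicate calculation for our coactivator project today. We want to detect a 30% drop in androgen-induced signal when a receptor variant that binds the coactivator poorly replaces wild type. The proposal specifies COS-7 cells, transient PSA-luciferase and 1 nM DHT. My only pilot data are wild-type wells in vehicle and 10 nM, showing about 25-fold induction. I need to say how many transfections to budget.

The sample size depends on wild-type induction at 1 nM, which I haven't measured. A binding curve with a subnanomolar EC50 would suggest around 20-fold. But PSA can rise so steeply in these cells that I should plan on only 1- to 2-fold.

That changes the job. If induction is 1.5-fold, losing 30% of the induced part leaves 1.35-fold. A budget based on 20-fold would be badly underpowered.

Reports from different labs disagree, so I will check our system first. I'll run PSA beside a two-element TATA reporter in vehicle and 0.1, 1, 2, 3, 5 and 10 nM, on three separate days. If only the synthetic reporter responds well at 1 nM, it becomes our main assay, with PSA confirmation at a responsive dose.

Then I'll set the difference d = 0.3 × (wild-type fold − 1) and take the between-experiment standard deviation s at that dose. Roughly 16 × s² / d² transfections per group gives 80% power at two-sided 5% significance, with a few extra if that number is small.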